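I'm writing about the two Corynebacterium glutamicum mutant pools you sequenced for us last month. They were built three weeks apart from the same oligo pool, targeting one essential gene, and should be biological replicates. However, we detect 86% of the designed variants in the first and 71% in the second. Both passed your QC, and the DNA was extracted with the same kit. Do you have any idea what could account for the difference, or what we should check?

The likeliest cause is fewer independent transformants in the second pool, which sequencing QC would not reveal. Subsample both datasets to equal depth, then compare the missing variants:

1. Random losses, including synonymous variants, suggest a bottleneck. Check colony counts from cloning and transformation, and combine electroporations to reach about 100 transformants per variant.
2. Losses concentrated among stops and damaging substitutions suggest stronger selection on this essential gene. Defective variants can outlast recovery, so the first pool may simply have had less growth. Match recovery and outgrowth in generations. If you are scoring tolerance, passage both pools until the detected fraction levels off.
3. More wild-type reads suggest poorer editing or template carryover. Deeper sequencing may recover the missing variants.

If it remains unclear, repeat the PCR with more template and sequence any saved plasmid libraries to locate the loss. You can still analyse variants well represented in both pools, but don't score absence from the second as lethality.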